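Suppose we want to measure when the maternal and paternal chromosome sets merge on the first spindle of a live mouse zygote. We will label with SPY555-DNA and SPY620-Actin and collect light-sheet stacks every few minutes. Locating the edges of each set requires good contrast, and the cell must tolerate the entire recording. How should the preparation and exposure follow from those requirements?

Staining intact and raising exposure buys contrast with extra light, which can harm the zygote. Below saturation, signal is roughly labeling multiplied by light dose, so stronger labeling needs less light. Mouse zygotes reportedly label far more strongly with this mix after zona removal. Therefore, try brief acid Tyrode's and a prompt KSOM rinse before staining. At equal, unsaturated settings, background-subtracted signal then compares labeling between stripped and intact siblings at one stage. Stronger labeling also means old exposures could saturate. If stripped zygotes prove clearly brighter and cleave equally well, use them and set exposures on them; otherwise, stain intact.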